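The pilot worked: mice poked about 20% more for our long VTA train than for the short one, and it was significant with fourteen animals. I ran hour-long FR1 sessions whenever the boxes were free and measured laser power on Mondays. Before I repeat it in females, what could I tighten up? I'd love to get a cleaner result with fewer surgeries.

The biggest gain will probably come from changing the schedule. FR1 rate is limited by how fast mice can poke, and long trains use up more of the session, so your 20% may understate the difference in value. Try a 1 s lockout after each train ends, since short trains tend to sustain responding less well across a gap. Waits of 3 s or more can suppress responding for both trains, but setups differ, so pilot each train in uncued ten-minute blocks at 0, 1, 3, 10 and again 0 s. Compare pokes in each block's last five minutes, checking that the difference isn't just pokes during stimulation.

Another option is choice within a session, which cancels much of the variation in general activity. Train both ports with an intermediate train until each is used reliably, then assign long to one and short to the other. Start sessions with about ten forced samples per side, followed by 100 free choices or 30 minutes. Use identical cues and the same lockout from the poke, initially about a second longer than the long train. Run three days, swap sides, and run three or four more. Make the percentage of long-train choices over the last two days of each assignment your primary measure, with one value per mouse. With only one port, you could also pilot 5 to 10 pokes per train in counterbalanced order, though steep ratios can collapse responding.

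Give each mouse a fixed box and time of day, since responding varies across the light cycle. Measure power at the patch cord tip every test day after about 15 minutes of warm-up, using your actual pulse settings, because a weekly check can miss a failing cord. Clean the ferrules before connecting, and measure each implant's transmission before surgery, rejecting those below about 80%. Set your acquisition and histology exclusions in advance.

Before any new surgeries, try this in a few pilot mice if you still have them, and size the cohort from a conservative version of that result. Eight usable animals give about 80% power if the mean rate difference or preference sits 1.2 standard deviations above chance, so nine or ten surgeries may be enough. I wouldn't add animals for estrous staging unless that is your question. If you want to claim a sex difference, though, run males alongside them on the new protocol.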